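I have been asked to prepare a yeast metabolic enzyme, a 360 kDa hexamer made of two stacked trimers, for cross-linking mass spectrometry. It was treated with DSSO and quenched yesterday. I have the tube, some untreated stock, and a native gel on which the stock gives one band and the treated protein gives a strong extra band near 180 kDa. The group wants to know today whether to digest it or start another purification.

That band only tells me what survived electrophoresis. DSSO might weaken the trimer contact without bridging it, letting the gel separate halves that stay together in the tube. Before discarding anything, I will run both samples on one size-exclusion column that resolves 180, 360 and 720 kDa, at similar concentrations in physiological buffer. If they elute alike, I will digest that peak. If extra species appear, I will keep well-resolved hexamer, starting over only if too little remains. Few trimer-to-trimer links could simply mean a small or lysine-free contact.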